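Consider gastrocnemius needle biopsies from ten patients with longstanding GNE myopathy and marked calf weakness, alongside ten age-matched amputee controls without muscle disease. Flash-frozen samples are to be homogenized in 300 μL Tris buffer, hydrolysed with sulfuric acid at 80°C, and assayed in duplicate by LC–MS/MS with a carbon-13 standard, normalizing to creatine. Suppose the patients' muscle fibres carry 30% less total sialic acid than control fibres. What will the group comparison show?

Let's follow both halves of our ratio, starting at the needle. In longstanding GNE myopathy with marked calf weakness, the gastrocnemius is likely to be substantially replaced by fat and fibrous tissue. We therefore collect surviving fibres along with adipocytes, fibroblasts, matrix, vessels and blood, all of which carry sialic acid.

Homogenization pools those sources. Some fat and tough matrix may be left behind, but we have no step that isolates fibres. Acid then releases bound sialic acid regardless of its origin. Incomplete release or degradation should be broadly similar between groups, and the carbon-13 standard corrects losses after its addition and ionization effects, but it cannot correct tissue composition.

Creatine comes overwhelmingly from the fibres. Hot acid can convert phosphocreatine to creatine and creatine to creatinine, so we should measure it consistently, ideally before hydrolysis. The larger problem is that replacement removes creatine while adding other sources of sialic acid. We are dividing sialic acid from the whole biopsy by a measure of surviving muscle, and diseased fibres may themselves hold less creatine.

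How much would it take? If we set control fibres at 1, patient fibres give 0.7, so an extra 0.3 from other tissue erases the deficit. If replacement tissue held as much sialic acid per volume as normal muscle, about 23% replacement would do it. If it held only a third as much, we would need roughly half the biopsy replaced. Both are plausible in these patients, and at 70% replacement even the lower figure gives a ratio near 1.5.

We should expect the 30% deficit to be masked, with widely scattered patient values that are similar to or higher than controls. That would not show normal fibre sialylation. To see the deficit, we should sample less affected muscle, check composition on adjacent sections, and measure microdissected fibres or quantify sarcolemmal lectin staining.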